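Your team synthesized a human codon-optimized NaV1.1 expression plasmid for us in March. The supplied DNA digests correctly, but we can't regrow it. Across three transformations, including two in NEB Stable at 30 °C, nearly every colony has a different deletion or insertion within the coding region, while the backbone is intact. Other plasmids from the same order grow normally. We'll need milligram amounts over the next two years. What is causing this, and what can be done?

The most likely cause is that the insert is toxic to E. coli. Sodium channel cDNAs are notorious for cryptic bacterial promoters that drive production of harmful membrane protein fragments, and human codon optimization can preserve or create them. Any cell that disrupts the coding region outgrows the rest, which explains the varied mutations and intact backbone. NEB Stable reduces recombination but does not remove that selection.

For a two-year supply, I would redesign the construct. Insert a small synthetic intron that interrupts the reading frame with stop codons just downstream of the strongest predicted bacterial promoter, adding a second if needed. Mammalian cells splice it out, but bacteria cannot. In the same rebuild, remove predicted promoters and internal ribosome binding sites with silent changes, and use a low-copy backbone with a bacterial terminator upstream of the insert.

Another option is to resynthesize the gene with synonymous codons that differ as much as possible from the native sequence, breaking ties away from the March version. This may remove troublesome motifs that prediction misses. Avoid new repeats, promoter-like motifs, extreme GC content and runs of rare codons, and have automatic optimization turned off. It may not work for NaV1.1, so sequence after regrowth. With either design, confirm sodium currents and any splicing before scaling up.

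Meanwhile, sequence the supplied DNA, since a digest misses small changes, and transform it into a strain that lowers copy number, such as CopyCutter EPI400. Grow at 25 to 30 °C for two to three days and pick the smallest colonies, because large ones are usually mutants. Screen about a dozen, expand from a fresh colony with minimal passaging, and harvest before saturation.

Your existing mutants can also guide the choice. Insertions matching IS1 or IS10 are bacterial transposons, so a strain lacking mobile elements, such as MDS42, may help. Deletions that repeatedly join the same short repeats point to sequences worth recoding. If the deletions all overlap one region, target that with the intron.

Once you have a good clone, make several milligrams in one campaign, growing the flasks separately and checking each by whole-plasmid sequencing before pooling. Freeze aliquots, and keep some original DNA as your master stock. If bacterial growth still fails, cell-free amplification can supply transfection-grade DNA, or an inducible stable cell line could remove most of the demand.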